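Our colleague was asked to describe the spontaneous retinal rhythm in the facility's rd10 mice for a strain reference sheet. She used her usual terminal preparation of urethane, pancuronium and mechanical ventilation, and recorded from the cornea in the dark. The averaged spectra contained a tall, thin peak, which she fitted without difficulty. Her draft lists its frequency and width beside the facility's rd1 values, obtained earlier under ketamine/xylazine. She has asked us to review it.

Repeat the recordings under ketamine/xylazine before listing any values. In rd1, urethane pulls the oscillation down to about 7-8 Hz and narrows it to roughly 1 Hz. Ketamine/xylazine leaves a peak at 10-15 Hz, about 5 Hz wide, whose frequency agrees with isolated retina even in a paralysed, ventilated mouse. A beautifully sharp peak can therefore be the drug's doing, and the draft cannot separate a strain difference from an anaesthetic difference. The rd10 rhythm is normally slower, near 5 Hz, so slowness alone will not expose the problem.

For the repeat, induce with ketamine at 87.5 mg/kg and xylazine at 10 mg/kg intraperitoneally. Give 10% ketamine top-ups before the hour is out, on a schedule established without paralysis. Avoid benzodiazepines, isoflurane and barbiturates, which enhance GABA-A signalling.

Keep the ventilator, because breathing artefacts at 1-3 Hz crowd a 5 Hz rhythm. Once surgical anaesthesia and ventilation are secure, give pancuronium at 0.4 mg/kg intraperitoneally. Watch heart rate continuously and supplement at any sign of arousal. Gradually slow ventilation to 60 breaths per minute on pure oxygen while monitoring gas exchange.

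Fix the head, tape the whiskers back and record in darkness at 0.1-500 Hz with 2 kHz sampling. Filter five-second epochs at 1-45 Hz, remove those with artefacts and average each eye's spectra. Model log power as an aperiodic background plus Gaussian peaks. Report the Gaussian mean as the centre and 2.355 standard deviations as the full width at half maximum, giving medians and spread across animals. Make sure that healthy controls lack the peak and that it tracks neither breaths nor heartbeats.

The evidence on urethane is limited and concerns rd1, so do not convert the existing rd10 numbers with a correction factor. They remain useful for showing that an oscillation is present. Label the new values as anaesthetised measurements, since awake values may differ.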